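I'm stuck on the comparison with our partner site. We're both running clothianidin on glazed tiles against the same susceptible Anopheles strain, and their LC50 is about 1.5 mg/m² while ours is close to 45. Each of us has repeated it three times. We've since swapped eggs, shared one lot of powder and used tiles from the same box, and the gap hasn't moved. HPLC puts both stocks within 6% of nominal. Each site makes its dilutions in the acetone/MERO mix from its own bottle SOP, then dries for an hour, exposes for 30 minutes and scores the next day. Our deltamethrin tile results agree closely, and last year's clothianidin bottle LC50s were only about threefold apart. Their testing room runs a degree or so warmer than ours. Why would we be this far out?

My best bet is that you are putting less MERO on the tiles than they are, since the diluent is the obvious thing you haven't shared. Clothianidin uptake depends heavily on that oil, and with too little it dries into poorly available crystals. Bottle SOPs differ, with 200, 800, 1,500 and 2,000 ppm all in use. For reasons that are unclear, tiles are far more sensitive to this, so a difference that shifts a bottle LC50 a few times over can shift a tile LC50 tens of times. That fits both your gaps. Your stock HPLC would miss this, and deltamethrin needs no adjuvant.

I would check these in order:

1. Compare MERO per square metre, using each site's actual concentration, volume and coated area. Check that every dilution gets the same amount, and compare the oil's supplier and age. Then agree on one loading and lot. Start with 1.125 mL of 2,000 ppm on a 15 × 15 cm tile, roughly 100 mg/m². The best level may vary with strain, so confirm that yours tolerates it on MERO-only tiles.

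2. Compare spreading and drying, because a small volume or strong airflow can leave a patchy or crystalline deposit. Swap videos of the coating and look at tiles under angled light for frosting or rings, then match technique.

3. Compare humidity and time spent on the tile, since mosquitoes resting on the cone pick up nothing. This probably contributes little, and one degree won't plausibly explain thirtyfold.

The quickest test is to run both diluents side by side in your lab, ideally with their actual mix, using one stock, operator and mosquito batch. Use nine threefold steps from 500 down to about 0.08 mg/m² to cover both curves, with 50 females per dose and a blank for each mix. Have them do the same. If the LC50 follows the diluent, write the agreed recipe, volume and area into a shared tile SOP.

If the gap stays with the site, exchange coated tiles and test both sets at the same deposit age. A difference that follows the tiles points to coating, while one that stays with the lab points to exposure, holding or how you score moribund females.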